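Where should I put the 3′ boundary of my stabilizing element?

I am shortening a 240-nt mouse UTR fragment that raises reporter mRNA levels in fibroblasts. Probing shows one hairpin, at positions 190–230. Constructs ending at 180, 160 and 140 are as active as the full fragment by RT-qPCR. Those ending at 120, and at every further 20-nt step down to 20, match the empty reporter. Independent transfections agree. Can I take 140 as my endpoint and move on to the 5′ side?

Best answer: Yes, use 140. A run of inactive truncations can mislead when the cuts leave part of a dispensable structure, which may mispair with the core. In that case you cut past the whole structure to see whether activity returns.

Your only hairpin, however, is already gone from the construct ending at 180, so none of the failures carries a remnant of it. Your deeper cuts also stay inactive. The usual reading stands: in this reporter, the boundary lies between 120 and 140. Go ahead with the 5′ series.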